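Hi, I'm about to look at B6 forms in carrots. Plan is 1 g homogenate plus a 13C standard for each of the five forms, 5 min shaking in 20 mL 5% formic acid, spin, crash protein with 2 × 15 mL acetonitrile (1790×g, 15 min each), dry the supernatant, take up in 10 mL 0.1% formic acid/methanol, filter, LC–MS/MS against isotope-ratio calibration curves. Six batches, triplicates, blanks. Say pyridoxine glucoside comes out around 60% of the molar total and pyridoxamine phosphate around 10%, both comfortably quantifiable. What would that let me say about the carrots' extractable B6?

Your precipitation ends up at about 60% acetonitrile, where a polar form like pyridoxamine phosphate could partly go down with the pellet. But each form has its own 13C standard, added before extraction, so whatever fraction of the dissolved vitamin is lost, the same fraction of its standard goes too. To bias the result, the pellet would have to take the native compound preferentially, and there's little reason for that once both are mixed in the same acid extract. Losing even half would lower the signal while leaving the isotope ratio unchanged, and you have signal to spare.

So you could say that pyridoxine glucoside is the dominant extractable form in these carrots, at about 60% of the molar sum of the five measured, with pyridoxamine phosphate at about 10% and the other three together at about 30%. That's roughly six times as much glucoside as pyridoxamine phosphate. Average the triplicates within each batch, then report the mean and spread across the six batches to show how consistent that profile is.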